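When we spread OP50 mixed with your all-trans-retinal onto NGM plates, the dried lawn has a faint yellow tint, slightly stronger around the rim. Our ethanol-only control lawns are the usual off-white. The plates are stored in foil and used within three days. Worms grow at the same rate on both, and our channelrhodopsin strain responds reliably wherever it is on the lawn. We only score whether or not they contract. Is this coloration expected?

Yes, that's expected. All-trans-retinal is yellow, so it gives the lawn a faint tint that your ethanol-only controls won't have. The stronger color at the rim is most likely an ordinary drying effect, as liquid carries bacteria and retinal toward the edge, where the lawn also tends to grow thicker.

Your worms give you the best evidence that the plates are fine. They grow normally and respond wherever they are on the lawn, so they're getting enough retinal, and a little unevenness won't matter when you're scoring only whether they contract. Storing the plates in foil and using them within three days is good practice, and there's nothing you need to change.

The tint can reveal which plates contain retinal, so if you want to score blind, have a colleague move the worms to coded plates without retinal just before testing. They retain plenty for a short assay. Also, color isn't a reliable measure of potency, so don't worry if one batch looks slightly paler, as long as the worms respond as usual.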